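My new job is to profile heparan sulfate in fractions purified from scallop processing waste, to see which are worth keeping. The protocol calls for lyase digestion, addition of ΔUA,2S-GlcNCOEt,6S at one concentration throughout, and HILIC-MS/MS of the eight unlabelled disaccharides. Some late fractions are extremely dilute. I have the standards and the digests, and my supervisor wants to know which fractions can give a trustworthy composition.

The internal standard is just one methylene away from ΔUA,2S-GlcNAc,6S, and it stays at full strength in my weakest fractions. Its background could make that analyte unmeasurable while the delicate trisulfated one still looks fine. I will first inject solvent, then the spike alone at several levels, watching for analyte signal that scales with it. At the smallest precise spike, I will quantify only area ratios exceeding the mean of replicate spiked blanks by ten standard deviations, confirming that cutoff with low standards. Sulfate loss and poor ionisation become my suspects if those blanks are clean.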